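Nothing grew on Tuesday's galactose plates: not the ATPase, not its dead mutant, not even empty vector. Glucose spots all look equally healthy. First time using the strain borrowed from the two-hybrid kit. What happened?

Most likely your strain can't grow on galactose. Common two-hybrid strains, including AH109, Y2HGold and Y187, have GAL4 and GAL80 deleted so that the bait and prey can control the reporters. Without Gal4, cells can't switch on the genes for galactose metabolism, or a GAL1 promoter on your plasmid. Because empty vector failed too, this tells you nothing about ATPase toxicity yet, and the healthy glucose spots suggest that your transformants and selection are fine.

Look up the genotype in the kit manual first. If it lists gal4Δ, you have your answer. Move all three plasmids into a Gal-positive strain such as W303 or BY4741, checking that it has the auxotrophy your plasmid marker needs. Adding raffinose or incubating longer won't rescue induction in the kit strain. If you must keep that background, reclone under a promoter that doesn't need Gal4, such as copper-inducible CUP1 or a Tet system.

If GAL4 is intact, as in LexA strains like EGY48, suspect the plates: omitted sugar or nitrogen base, the wrong dropout mix, or galactose damaged by autoclaving. Streak the kit strain and a known Gal-positive strain, both carrying empty vector, on Tuesday's batch and on fresh galactose plates. If both grow only on the fresh ones, the batch was bad, whereas only the kit strain failing on both points to the strain. A remaining possibility is that your cells have lost respiration, which can cripple growth on galactose, and failure on YP glycerol would reveal that.

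For the repeat, grow a few independent transformants overnight in selective medium with 2% raffinose, since coming straight from glucose delays induction. Adjust to an OD600 of 0.5 and spot tenfold dilutions onto selective plates with 2% glucose or 2% galactose, adding the galactose from a filter-sterilized stock after autoclaving. Incubate at 30°C and allow three to four days, as growth on galactose is slower. Once empty vector grows well there, you can interpret the ATPase and its mutant.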